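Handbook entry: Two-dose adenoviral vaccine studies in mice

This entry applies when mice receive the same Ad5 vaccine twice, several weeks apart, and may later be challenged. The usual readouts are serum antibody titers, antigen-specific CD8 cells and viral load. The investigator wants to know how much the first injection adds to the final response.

The customary comparator gets empty vector and then vaccine, but it usually exaggerates the prime's benefit. Prior Ad5 tends to reduce or abolish antibody and CD8 responses to antigens that Ad5 later encodes.

1. Set up vaccine/vaccine (A), buffer/vaccine (B), empty vector/vaccine (C) and buffer/buffer (D), matching dose, route and timing. Above all, make B the primary comparator, because it shows what one unhindered dose achieves. D is the challenge baseline.

2. Confirm that the insert has a known CD8 epitope, or even peptide pools may detect nothing. None has been found in Friend virus envelope.

3. If you pair that envelope with a separate CD8 immunogen, give the immunogen three weeks earlier, and verify its response against an immunogen-only group. Envelope vectors can suppress CD8 responses to antigens given simultaneously, even in the other leg, or up to fifteen weeks afterward.

4. Measure anti-vector antibodies to confirm that the first exposure took.

5. From mean log titers, calculate total priming (A − B), the vector effect (C − B) and the antigen-specific effect (A − C). The last two sum to the first, showing where the benefit arises.

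6. Estimate C − B separately for antibodies, T cells and viral load, with confidence intervals and two-sided tests, because directions can differ. Antibodies occasionally rise, as with fiber-displayed epitopes or Friend virus antigens, and A − C then understates the benefit. Higher titers need not mean better protection.

7. If A resembles C and both beat B, consider that vector exposure may explain much of the gain. Check detection limits first, since undetectable virus in both groups cannot establish equivalence.

Labs disagree even on similar schedules, and the unexplained Friend virus exception rests on thin evidence from one mouse strain. Expect suppression, but check your own C − B, and do not extrapolate to other vectors or humans.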